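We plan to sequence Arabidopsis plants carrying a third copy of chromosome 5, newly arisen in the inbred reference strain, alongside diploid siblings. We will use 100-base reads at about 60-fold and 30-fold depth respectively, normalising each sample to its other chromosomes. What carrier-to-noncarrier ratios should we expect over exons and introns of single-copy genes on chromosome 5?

The unequal depths might worry you, but your normalisation removes that difference in scale.

A subtler issue is that you are counting extra material through its likeness to a standard, which fails if the distinguishing features have changed. A PCR screen for a Listeria lineage, for instance, misses members that have lost its marker gene. In coverage work, old duplicates can have introns too divergent to align, leaving an exon-only excess that mimics a retrocopy. Separating those structures calls for long reads, with a splice-aware pass to catch true retrocopies.

That ambiguity requires time for divergence, however, and your extra chromosome has only just arisen from the reference strain itself. Its introns are essentially identical to the originals and will align just as well. Expect a ratio near 1.5 across exons and introns alike, giving one extra copy by 2R − 2, and use the short reads as planned.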